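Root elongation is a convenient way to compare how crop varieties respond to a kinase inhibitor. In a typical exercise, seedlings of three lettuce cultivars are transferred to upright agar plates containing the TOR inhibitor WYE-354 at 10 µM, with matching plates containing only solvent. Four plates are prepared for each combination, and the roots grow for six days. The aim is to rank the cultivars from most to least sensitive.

Final length gives a fair ranking only if inhibition is steady. WYE-354, like rapamycin, is poorly soluble, and its effect on Arabidopsis roots on agar can wear off in a day or two. Precipitation is a possible cause. The evidence is narrow and may not extend to lettuce, so check the timing directly. If roots were slowed by 30% for two days out of six, their total growth would fall by only about 10%, and the gaps between cultivars would shrink too.

Dot the position of every tip on the back of the plate at transfer and at the same hour each day, looking for precipitate as you go. Scan with a ruler at the end and trace between dots. For each cultivar, divide the mean treated increment by its own mean solvent increment for the same day. Avoid cumulative lengths, which carry early inhibition forward.

Plot these ratios against day, with uncertainty from replicate plates. If they climb towards 1, rank all cultivars over the same early, inhibited interval and report recovery separately. If inhibition holds steady, total growth will serve.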